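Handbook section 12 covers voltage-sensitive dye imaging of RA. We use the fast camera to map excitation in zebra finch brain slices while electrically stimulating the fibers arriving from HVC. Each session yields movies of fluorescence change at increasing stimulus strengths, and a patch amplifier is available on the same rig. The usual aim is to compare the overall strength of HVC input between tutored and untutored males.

1. Bisect the brain and glue each half, cut face down, to a 26° wedge with the dorsal edge lowest. This matters most, because level parasagittal cuts can sever HVC axons even though both nuclei sit about equally far laterally. Disconnected regions of RA then look weakly innervated.
2. Section at 300 µm and select the slice richest in RA and incoming fibers, since the signal requires both.
3. Stimulate about 1 mm dorsal to RA to recruit the incoming tract.
4. Before starting a series, patch cells from wedge-cut and level-cut halves of the same brains. The angle rests on informal experience, and a visible dye response does not prove good preservation.
5. Prefer the plane with larger maximal currents, provided single-fiber currents are alike, because that indicates more connected axons. Confirm each maximum by tripling the stimulus. If the wedge offers nothing, check which way it faces and vary its slope.
6. Keep one geometry for both rearing groups, because unequal fiber survival would resemble an effect of tutoring.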